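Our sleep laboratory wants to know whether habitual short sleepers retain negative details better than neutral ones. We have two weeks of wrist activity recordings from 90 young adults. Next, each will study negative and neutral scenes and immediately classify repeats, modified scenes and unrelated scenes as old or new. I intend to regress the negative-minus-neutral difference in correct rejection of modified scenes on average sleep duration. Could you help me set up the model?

Modified scenes get rejected both when people detect the modification and when they fail to recall the original. Your difference score blends these, so its sign, and your regression slope, could mislead. Repair the outcome before fitting anything.

1. Offer "old" (identical), "similar" (resembling a studied scene) and "new" (completely new), with fixed instructions and unrelated scenes in both categories.
2. Per person and category, calculate D = P(similar | modified) − P(similar | unrelated).
3. Fit D(negative) − D(neutral) = a + b × sleep hours. A negative b means shorter sleep accompanies a greater advantage for negative scenes.
4. Model recognition, P(old | repeat) − P(old | unrelated), separately.
5. Report P(new | modified) − P(new | repeat) for comparability only, since it can reverse the category ranking.

Inspect the raw proportions too. For modified scenes, extra "new" answers suggest failed retrieval and extra "old" answers suggest confusion. Short sleepers who often call repeats "similar" may simply be unsure. Finally, collect independent arousal ratings for every scene before describing the association as specific to negative valence.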